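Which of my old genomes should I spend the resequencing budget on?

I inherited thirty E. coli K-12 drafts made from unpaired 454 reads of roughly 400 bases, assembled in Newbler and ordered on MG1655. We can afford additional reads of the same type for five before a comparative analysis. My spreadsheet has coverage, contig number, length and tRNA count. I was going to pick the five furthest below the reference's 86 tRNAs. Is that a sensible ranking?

Replace 86 with about 46 as your expected count, and take tRNAs out of the ranking. Roughly half are normally missing from this kind of draft, and buying more of the same reads will not bring them back.

The cause is repeats that exceed the read length. They split contigs, and the ordering step can throw away the small pieces. Most tRNAs inside rRNA operons go missing this way, and so do entire tandem arrays. Even a target that allows one surviving copy of each repeated gene is too generous.

Rank by contig number instead, and favour drafts that combine low coverage with far more contigs than their neighbours. Those are the ones that extra depth can improve. Total length will tell you little.

Keep about 39–53 tRNAs as a rough sanity check. It is not a validated cutoff, so recentre it on the median of your trusted drafts, all scanned the same way. Align outliers to MG1655 before spending anything, and look into isolated tRNAs missing from unique sequence. Exclude the repeat loci from your later presence and absence comparisons.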